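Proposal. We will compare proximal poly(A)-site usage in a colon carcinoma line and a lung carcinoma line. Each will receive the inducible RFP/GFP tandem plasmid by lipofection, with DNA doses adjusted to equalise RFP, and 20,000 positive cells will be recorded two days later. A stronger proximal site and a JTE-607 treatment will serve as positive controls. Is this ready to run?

Review. Both positive controls test a change within one line, while the aim is a contrast across lines, made with an unintegrated gene. An assay can pass the first sort of test and fail the second, because a gene outside the chromosomes may not register the differences that resident genes do. Chromatin, elongation rate and copy number are possible explanations, all untested.

Here the colon and lung values could converge while both controls behave perfectly, and we would report similar processing with undeserved confidence. Equalising RFP is not known to prevent this. The evidence is narrow and offers no correction factor.

Please revise before starting, since transient delivery can obscure a real difference in poly(A)-site choice that the integrated reporter detects. Put the cassette between piggyBac repeats, co-transfect with transposase, and raise three pools per line for both the reporter and a control lacking the proximal site. Select for roughly two weeks, until an unselected, no-transposase culture no longer fluoresces on induction. Then induce together, compare control-subtracted median log2(RFP/GFP) at about 48 hours, and confirm the direction on endogenous genes.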